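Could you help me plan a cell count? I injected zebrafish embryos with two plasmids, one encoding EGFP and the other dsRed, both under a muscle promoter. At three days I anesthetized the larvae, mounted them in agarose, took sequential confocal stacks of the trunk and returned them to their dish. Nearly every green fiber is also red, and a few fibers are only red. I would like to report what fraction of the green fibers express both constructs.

Count the double-positive fibers directly and divide by the number of green fibers. Overlap this high would need another look if it came from immunostaining, because some rabbit anti-RFP antibodies also bind EGFP and turn EGFP-only cells red. Your larvae were imaged alive, so the signal comes from the proteins themselves and no antibody is involved. Outline each fiber, apply your usual background thresholds, and score both channels within single optical sections so that stacked fibers stay distinct. Calculate the fraction for each larva, then report the mean and spread across larvae.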